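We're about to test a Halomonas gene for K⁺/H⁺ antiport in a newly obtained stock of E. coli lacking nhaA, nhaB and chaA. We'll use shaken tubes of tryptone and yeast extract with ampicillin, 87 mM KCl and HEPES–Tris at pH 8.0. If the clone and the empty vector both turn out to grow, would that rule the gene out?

Your comparison asks whether an outcome survives the absence of one part. That reveals the part's ability only when nothing else can do its work. Worm researchers meet this when they silence a neuron involved in odour learning and the animals still learn, probably because other neurons compensate.

Your empty-vector strain is like the worm that still learns. Added potassium lets it grow at pH 8.0, probably by helping the transporters it has left. Two cloudy tubes are thus expected whether or not your gene works, and rejecting it could lose you a real antiporter.

Make the broth without added KCl and keep it at pH 8.0. Don't compensate with pH 8.5, which can halt true positives along with the control. Read OD600 after 24 hours at 37 °C, checking that a known K⁺/H⁺ antiporter rescues and that empty vector and a Na⁺(Li⁺)-only antiporter do not. Growth of your clone then counts as evidence for antiport.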